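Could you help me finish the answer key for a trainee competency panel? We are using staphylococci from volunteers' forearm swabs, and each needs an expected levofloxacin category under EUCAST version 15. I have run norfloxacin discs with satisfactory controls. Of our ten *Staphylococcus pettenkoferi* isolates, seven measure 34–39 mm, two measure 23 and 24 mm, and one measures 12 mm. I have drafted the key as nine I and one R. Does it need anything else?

Your draft could teach trainees to pass two resistant isolates. This species usually gives norfloxacin zones near 36 mm, and levofloxacin-resistant isolates can give 22–25 mm, well clear of the genus-wide 17 mm cutoff. Your controls show that the test ran properly, but they cannot tell you whether the cutoff fits.

1. Make sure the species identifications are secure, then judge each zone against the usual 36 mm as well as the cutoff.
2. Most importantly, withdraw the answers for the 23 and 24 mm isolates and measure their levofloxacin minimum inhibitory concentrations (MICs) by broth microdilution. Their zones alone do not prove resistance. Treat any future pass below about 30 mm the same way.
3. Include the 12 mm isolate, since it may resist norfloxacin alone.
4. Assign R to MICs above 1 mg/L. Assign I, meaning "susceptible, increased exposure", to those above 0.001 and up to 1 mg/L. If you cannot test an isolate, record "not determined" with the reason and leave it unscored.
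5. Where disc and MIC disagree, confirm with a gradient strip. Sequencing gyrA and parC can add support. Confirmed resistance takes precedence in the key.
6. Check the 30 mm figure, because it is unvalidated and the evidence is slight. Obtain MICs for the other seven, and plot zone against MIC for this species alone, with one isolate per volunteer. Set your trigger near the bottom of the large-zone cluster. The miss rate is resistant isolates that passed divided by all resistant isolates, though yours will be very imprecise.

In the debrief, tell trainees to consider direct testing at any zone size when levofloxacin might be used against this species in blood or bone. Remind them that most passes are correct, and that the screen remains sound for *S. aureus*.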